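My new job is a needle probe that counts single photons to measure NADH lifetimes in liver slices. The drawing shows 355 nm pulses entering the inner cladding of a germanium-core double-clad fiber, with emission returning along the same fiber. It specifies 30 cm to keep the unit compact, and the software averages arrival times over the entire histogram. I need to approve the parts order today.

I should order about 1.6 m and count only the later pulse. The fiber will fluoresce in NADH's band, defeating filters, but mostly at the launch end, so its photons arrive first. Liver photons follow one round trip later, at about 10 ns per meter. With 30 cm, that 3 ns gap leaves them overlapping, and averaging everything shortens the lifetime. A 16 ns gap should leave a valley where I can open a time gate. That length rests on one system, so I will check that saline gives a flat histogram inside my gate.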